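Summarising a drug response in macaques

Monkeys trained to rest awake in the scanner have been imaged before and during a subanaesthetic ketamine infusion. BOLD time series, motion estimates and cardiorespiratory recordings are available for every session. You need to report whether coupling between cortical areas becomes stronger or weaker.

Drug-related artefacts can survive regression of good recordings and masquerade as coupling. With ketamine, tissue or physiological regression can give mainly increases, yet spatial independent component analysis (ICA) denoising gives mainly decreases. That evidence is human, so check your animals. Remove inspected ICA noise alongside motion and physiology, and compare against models without ICA. Add phase-randomised ICA and physiological regressors (|r| < 0.1 with their originals) to the tissue model. If this matches ICA, suspect signal loss from regressor count. Prefer ICA when drug noise is substantial, but show every result, because it can overclean.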